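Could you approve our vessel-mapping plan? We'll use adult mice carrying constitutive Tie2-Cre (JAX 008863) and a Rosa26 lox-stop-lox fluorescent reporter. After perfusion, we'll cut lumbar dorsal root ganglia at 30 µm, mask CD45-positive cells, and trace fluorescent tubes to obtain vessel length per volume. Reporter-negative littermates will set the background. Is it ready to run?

The familiar complaint is that this driver labels macrophages, but your CD45 mask deals with them. That leaves your reliance on a lineage marker in tissue crowded with another cell type. Should those neighbours ever have expressed it, they would glow too and could inflate the measurement.

Exactly that labelling occurs with constitutive Cdh5-Cre, JAX 033055. Despite its endothelial reputation, it recombines in nearly all dorsal root and nodose sensory neurons, though not in sympathetic stellate neurons, probably because its promoter turns on briefly before birth.

The error requires a driver that recombines in the neurons of the tissue being imaged. Your Tie2 strain spares dorsal root ganglion neurons, which is why it serves as the endothelial comparison for that Cdh5 line. Run the plan as written: set the background, apply the mask, trace the tubes, and divide their length by the sampled volume.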